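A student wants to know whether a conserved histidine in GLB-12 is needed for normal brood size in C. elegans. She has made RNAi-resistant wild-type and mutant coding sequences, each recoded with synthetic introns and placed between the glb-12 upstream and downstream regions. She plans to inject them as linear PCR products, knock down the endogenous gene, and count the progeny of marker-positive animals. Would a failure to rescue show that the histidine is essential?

**1. What else could prevent rescue?**

Neither protein may be made in the somatic gonad. The glb-12 flanks drive expression there only when the native introns are present, and her design removed them. Synthetic introns improve general expression but do not substitute. The marker shows only that an array is present.

**2. How can she correct this without recloning?**

She should amplify and purify three short genomic products, covering intron 1, introns 2 and 3, and intron 4. Both the wild-type and mutant mixes need each fragment at 2–6 ng/µL, alongside the construct at 25 ng/µL and myo-2p::mCherry at 2.5 ng/µL. The pieces presumably join into one array, bringing intronic enhancers near the promoter.

**3. When can she interpret the brood counts?**

The benefit of the fragments has not been quantified, so she should first confirm somatic gonad expression using fluorescently tagged versions. She should image at least ten animals from several lines, beside a full genomic reporter and lines lacking fragments. Failed rescue implicates the histidine only if the mutant is expressed there and the wild type rescues.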